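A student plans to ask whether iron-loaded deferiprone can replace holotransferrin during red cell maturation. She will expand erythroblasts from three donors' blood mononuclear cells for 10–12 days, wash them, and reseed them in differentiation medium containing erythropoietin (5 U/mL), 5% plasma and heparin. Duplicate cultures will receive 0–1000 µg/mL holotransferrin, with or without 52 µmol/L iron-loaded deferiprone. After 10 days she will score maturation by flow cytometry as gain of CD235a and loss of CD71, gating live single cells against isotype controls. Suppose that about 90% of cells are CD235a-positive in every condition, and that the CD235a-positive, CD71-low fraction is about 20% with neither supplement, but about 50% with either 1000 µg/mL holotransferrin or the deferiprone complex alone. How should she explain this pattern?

The difference between her cultures rests entirely on CD71, which is the transferrin receptor and is itself regulated by iron. When cells lack iron, iron regulatory proteins stabilise its mRNA, and supplying iron removes that support. Erythroblasts also drive CD71 strongly through their developmental programme, but a shift of roughly twofold in a broad staining distribution could move 30% of cells across a gate without any change in stage.

Iron shortage is likely here. The 5% plasma provides roughly 1 µmol/L iron, while a million cells per mL need roughly 2 µmol/L to fill with haemoglobin. The top holotransferrin dose supplies about 25 µmol/L, and the complex supplies a similarly large excess. She is therefore comparing starved cells with replete ones using a marker of starvation. Iron shortage can also delay maturation, but CD235a cannot separate these explanations, since it appears early and is already at 90% everywhere.

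The plasma also brings roughly 100–150 µg/mL transferrin, much of it unloaded. Deferiprone could keep reloading this as it recycles, so the complex "alone" is not a transferrin-free condition. Added holotransferrin might also reduce staining through receptor internalisation or competition with some antibody clones, but this is a poor explanation for the matching result with the complex.

She should say that cells become CD235a-positive in all conditions, and that iron-loaded deferiprone lowers surface CD71 about as much as high holotransferrin does, most likely because both relieve iron deficiency. This supports iron delivery by the complex in plasma-containing medium, but she should not report that maturation rose from 20% to 50%. To establish stage, she should measure enucleation with a DNA dye, examine cytospins, and stain for CD49d against band 3. Haemoglobin per cell and viable cell yield will then show whether the complex really replaces the holotransferrin supplement.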